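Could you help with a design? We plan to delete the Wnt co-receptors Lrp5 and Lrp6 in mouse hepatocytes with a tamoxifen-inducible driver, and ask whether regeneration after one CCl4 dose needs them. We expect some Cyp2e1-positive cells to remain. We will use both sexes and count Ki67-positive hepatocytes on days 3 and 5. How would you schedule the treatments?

I would first ask what guarantees that your mutants get injured. At present you have only a marker, and cells can keep a marker while falling short of the behaviour it advertises. Pancreatic progenitors grown from stem cells can carry the right identity proteins yet make few insulin-producing cells, possibly through altered patterning.

Likewise, Cyp2e1 staining does not establish that CCl4 will kill. Mice whose endothelial Wnt secretion is removed beforehand, by deleting Wls, keep some positive hepatocytes yet can show no detectable injury. You are cutting the receiving end of that pathway, so I suspect protection too. With little tissue to replace, Ki67 would stay low, and you would report a regeneration defect. I can't predict the extent, because injury in other zonation mutants ranges from much reduced to unchanged.

Give CCl4 while zonation is normal, then tamoxifen daily for three days. Handle Cre-only controls the same way, and include both genotypes without CCl4. Pilot how quickly the receptors disappear, since day 3 may be too early to see an effect. Measure ALT/AST and necrosis in each genotype on day 2, and attribute Ki67 differences to regeneration only if those agree.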